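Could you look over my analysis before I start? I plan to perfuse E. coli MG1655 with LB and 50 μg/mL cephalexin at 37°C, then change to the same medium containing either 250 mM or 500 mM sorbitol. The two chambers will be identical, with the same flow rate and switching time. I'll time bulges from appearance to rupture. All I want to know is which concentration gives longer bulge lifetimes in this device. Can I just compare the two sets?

Yes, compare them directly. Trouble arises when a perfused treatment is judged against agarose pads, because perfusion alone lengthens average bulge lifetimes in this system and the treatment gets the credit. Neither of your concentrations is being judged against a pad. They share the device, flow and switch, so sorbitol concentration is the only thing that differs, and your question needs no further control.

Divide each culture between the chambers, score both identically and repeat with independent cultures. Report the difference with its uncertainty, and choose the concentration that consistently gives longer lifetimes.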